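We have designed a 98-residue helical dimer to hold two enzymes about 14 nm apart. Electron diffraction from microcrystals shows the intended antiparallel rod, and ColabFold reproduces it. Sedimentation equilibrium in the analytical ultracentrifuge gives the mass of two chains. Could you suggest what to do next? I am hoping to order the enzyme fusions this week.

Measure the bare spacer's shape before ordering. Sedimentation equilibrium reports mass regardless of shape, so it would read the same if each chain formed a hairpin in a bundle only 7 nm long. Such packings can be close enough in energy for both microcrystals and ColabFold to miss the one that prevails in buffer.

1. Confirm the mass over a tenfold concentration range, then run size-exclusion-coupled small-angle X-ray scattering where the dimer dominates.
2. Take the length from the limit of the distance distribution, P(r). Your design predicts roughly 147 Å.
3. Plot ln[qI(q)] against q², with I the intensity and q the scattering vector. The linear slope is −Rc²/2, using qRc below about 1.3. This cross-sectional radius is typically 8–9 Å for two helices and 10–14 Å for four.
4. Fit complete straight and hairpin models to the entire curve, comparing χ² and residuals.

Order the fusions if the particle is long and thin. If it is half as long and four helices thick, redesign the spacer, because it will probably not give your separation.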